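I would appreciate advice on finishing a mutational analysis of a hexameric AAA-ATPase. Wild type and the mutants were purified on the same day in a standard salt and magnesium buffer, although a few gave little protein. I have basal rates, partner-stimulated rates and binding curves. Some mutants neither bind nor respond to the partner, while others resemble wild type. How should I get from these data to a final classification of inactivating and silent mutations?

Classifying now could label a binding-competent mutant inactive and a misregulated one silent. Your proteins were all purified without nucleotide, which variants can tolerate differently. Adding ATP shortly before measurement does not reliably reset them, and two assays on one preparation can agree because they share its history.

1. Grow wild type and every mutant again, including the normal-looking ones, and split the cells before lysis. Purify one portion as before and the other with 1 mM ADP from lysis through size exclusion. Hold magnesium and everything else constant. This step matters most.
2. Determine concentrations by Bradford to avoid ADP's ultraviolet absorbance.
3. Record both yields. Improvement with ADP is a warning, although a good yield does not clear a variant. ADP can also reduce yield.
4. Calculate free ADP carryover as buffer concentration divided by dilution factor. Diluting fiftyfold leaves 20 µM. Bring all assays to the same final ADP so that direct inhibition is not confused with history.
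5. Measure specific activity without partner and at partner saturation. Give both rates and their ratio, because a raised basal rate alone lowers fold stimulation.
6. Test binding for both preparations with ATP matched between sample and running buffer. Inspect dissociation, since an unstimulated mutant may bind without releasing.
7. Compare mutants with wild type from the same condition, and repeat with independent preparations.

A defect present both ways is more safely assigned to the mutation. Binding in either preparation shows that the mutant can bind, so give both outcomes with wording such as "did not bind when purified without nucleotide". Check against cells too, because growth despite loss of an essential interaction casts doubt on the preparation.

This advice rests on one enzyme at one ADP concentration, and which preparation better reflects the cell is unknown. Pilot both conditions, especially if your enzyme copurifies with ADP, and examine folding, assembly and bound nucleotide before suggesting a mechanism.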